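I would have assumed that any amyloid clusters silenced by an inhibitor of formation on fibrils must have formed on fibrils. But the inhibitor also neutralises finished clusters made from free protein, so a membrane-leak assay assigns them the wrong origin. What generalises is that lost signal needn't mean the advertised step was blocked.

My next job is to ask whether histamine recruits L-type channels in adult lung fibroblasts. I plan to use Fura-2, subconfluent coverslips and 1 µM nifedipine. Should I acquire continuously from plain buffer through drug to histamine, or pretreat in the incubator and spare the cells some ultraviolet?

I too would be naming a pathway from a lost signal, which any second drug action could produce. Nifedipine is my fibril inhibitor, and the histamine rise is my leak. My interference would come before the stimulus, though: higher resting calcium or spent stores could imitate block. That is the period I need to see.

Continuous acquisition wins, because nifedipine alone can raise calcium in fetal lung fibroblasts and might do so in mine, even if the evidence is thin. I'll first check for depolarisation-evoked entry, swapping 50 mM NaCl for KCl. If it's there, I'll record two minutes in buffer and ten in drug or vehicle, taking brief ratio pairs every ten seconds. Histamine goes in only after a flat wash-in.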